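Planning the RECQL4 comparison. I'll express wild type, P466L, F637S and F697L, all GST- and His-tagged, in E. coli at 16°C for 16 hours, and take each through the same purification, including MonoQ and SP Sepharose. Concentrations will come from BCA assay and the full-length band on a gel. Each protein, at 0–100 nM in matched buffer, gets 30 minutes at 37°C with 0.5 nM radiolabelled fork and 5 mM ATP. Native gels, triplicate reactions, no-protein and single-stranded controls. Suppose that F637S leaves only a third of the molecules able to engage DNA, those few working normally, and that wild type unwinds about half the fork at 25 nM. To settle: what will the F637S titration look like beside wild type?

The straightforward expectation is a wild-type curve shifted about threefold to the right. BCA and the gel count all full-length molecules, but only a third of F637S can work, so 75 nM mutant should behave like 25 nM wild type and unwind about half the fork. Molecules that cannot engage DNA will not compete for it, and the active fraction is still in large excess over 0.5 nM substrate across the informative range.

Could differences between preparations obscure this? A contaminating helicase or nuclease, or damage to one batch, would have to be substantial and unequal to cancel or exaggerate a threefold shift. The proteins share a host, tags, columns and final buffer, and checking the full-length band accounts for differences in degradation. Nothing here points to such an imbalance. Batch damage would bear on why an unknown preparation had low activity, but this prediction already takes the working fraction as one third, with those molecules behaving normally.

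The threefold shift therefore holds. F637S at 25, 50 and 100 nM should match wild type at about 8, 17 and 33 nM. Assuming a simple, noncooperative response, that means roughly 20%, 35% and 55–60% unwound. The mutant will show about a third of the initial slope on a linear axis, or the same shape displaced on a log axis, and will still be climbing at 100 nM, where the titration ends.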